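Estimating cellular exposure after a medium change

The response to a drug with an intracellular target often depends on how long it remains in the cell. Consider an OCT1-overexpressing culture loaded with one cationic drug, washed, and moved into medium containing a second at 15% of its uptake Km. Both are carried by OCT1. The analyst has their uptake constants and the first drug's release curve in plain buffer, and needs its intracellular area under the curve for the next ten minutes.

This area must come from retention measured with the second drug present. It is tempting to reuse the buffer curve, or steepen it slightly for exchange, because external occupancy is only 13%. Yet a second substrate at such levels can suppress export, approximately doubling the amount retained by two minutes. The borrowed curve could then give little more than half the true exposure. Uptake measurements, including a lack of inhibition, do not describe the transporter's inner face, where accumulated drug may interfere.

Load matched cultures for 60 minutes, wash twice, and follow retention with and without the second drug at 0, 0.25, 0.5, 2, 5 and 10 minutes. Include empty-vector cultures and assay both drugs. Divide amounts by cell water volume, then sum (C₁ + C₂) × (t₂ − t₁)/2 over successive intervals. The early samples matter because the curves may separate almost immediately.

Do not simply multiply the buffer area by two. Support for that magnitude is limited, and other pairs may show faster release or no interaction.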